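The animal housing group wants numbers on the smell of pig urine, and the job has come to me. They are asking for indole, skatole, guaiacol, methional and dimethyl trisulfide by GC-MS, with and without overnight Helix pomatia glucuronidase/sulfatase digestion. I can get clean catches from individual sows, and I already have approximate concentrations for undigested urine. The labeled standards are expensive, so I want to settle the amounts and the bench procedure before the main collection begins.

First I must measure how much digestion raises each odorant in several individual sows, including the two sulfur compounds. Their structures offer no obvious place for conjugation, and it would be easy to leave their spikes alone. Yet in human urine they can climb ten- to twentyfold, enough to overshoot a curve centered on the fresh level.

For the pilot only, I'll borrow rough human factors: 3 for skatole, 10 for methional, 15 for dimethyl trisulfide and 600 for indole and guaiacol. These are thinly supported even in people, and pigs may be quite different.

I need two standard cocktails. The undigested spike is expected concentration × urine volume, and the digested spike is that product × the factor. If methional starts at 0.5 µg/L, a 10 mL digest gets 50 ng, where reasoning from structure would have given 5 ng.

At the bench, I'll take 50 mL of fresh urine for direct extraction. Another 10 mL gets 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme at 100,000 units/mL or more, followed by 15 hours at 37 °C. Labels go in afterward, because reactive ones may behave differently if incubated. Both portions then get 30 minutes of stirring with dichloromethane and solvent-assisted flavor evaporation.

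My curves will cover analyte-to-label ratios of 1:5 through 5:1. I'll repeat the pilot until samples sit near 1:1, then use the pig factors for the main collection, keeping spare urine for outlying animals. I'll also inspect the digests for newly overlapping peaks.

For unexpected rises, I'll run enzyme-free urine to test aging, enzyme in buffered water to test the reagent, and an azide-containing digest to test bacterial growth. The report will call the sulfur increases material released or formed during treatment, since I don't know the precursors.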